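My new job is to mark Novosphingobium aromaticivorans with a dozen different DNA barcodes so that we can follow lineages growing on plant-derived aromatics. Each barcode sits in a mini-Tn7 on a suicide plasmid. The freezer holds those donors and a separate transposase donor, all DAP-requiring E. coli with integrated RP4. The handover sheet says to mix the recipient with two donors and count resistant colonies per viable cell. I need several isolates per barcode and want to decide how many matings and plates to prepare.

I cannot plan around a single expected yield. Three-strain Tn7 matings in Novosphingobium can vary a hundredfold or more, so some barcodes could give plenty of colonies and others too few. In its relative Rhodobacter sphaeroides, the same approach can fail altogether.

The most useful change is to add a strain carrying a conjugal helper such as pEVS104. I would have thought the donors' RP4 was enough, yet the helper improves recovery in both species. The reason is unknown. I need it in a DAP auxotroph so that it disappears with the donors during selection.

1. I will wash each culture and set its OD600 to 3.
2. For each barcode, I will combine 1 mL Novosphingobium, 200 µL transposase donor, 400 µL barcode donor and 400 µL helper, and prepare several replicates.
3. After pelleting at 4,000 × g, I will spot the cells on DAP agar without antibiotics and leave them for four hours at 30°C.
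4. I will take each spot up in 1 mL and spread dilutions and the concentrated remainder on selective plates without DAP.
5. I will count viable recipients without antibiotic or DAP. My frequency is resistant CFU over total recipient CFU, and frequency times recipients plated gives expected colonies. At one in a million, for example, plating a hundred million recipients should give about a hundred.
6. I will check junctions by PCR, confirm the barcodes, and compare growth with the parent on our aromatic substrates.

The evidence for the helper is modest, so I will run one barcode with and without it. If the simpler mating reliably supplies enough isolates, I can use that.

In Rhodobacter, recovery also rises substantially when the recipient already expresses tnsABCD from a pBBR1 plasmid, which is later cured by unselected growth. That is untested in my organism, so I will hold it in reserve.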